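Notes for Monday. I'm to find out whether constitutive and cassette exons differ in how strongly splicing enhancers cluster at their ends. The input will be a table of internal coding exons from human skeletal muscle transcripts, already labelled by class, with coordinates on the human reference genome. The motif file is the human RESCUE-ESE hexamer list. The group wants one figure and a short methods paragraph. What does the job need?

My first thought is whether the motif file suits the exons. A predicted list can conflict with the boundaries of the very species it was made for. The zebrafish hexamers do this, favouring amino acids that become scarcer towards zebrafish exon ends, and a scan with them might flatten or invert the pattern I'd be looking for.

But every exon in this table is human, and so is the list. The human hexamers agree with human amino acid trends at boundaries, with a correlation of around −0.5, where the negative sign means that amino acids well represented in the list tend to be preferred near the junction. That settles the choice, and I can use the file as supplied.

The real work is in counting fairly, since my two classes may differ in length.

First, I'll extract the sense strand of each exon and keep a single copy, however many transcripts use it.

Second, I'll mark a flank at either end and a core in the middle, with widths fixed before I see any results. Exons too short to hold three separate regions will be left out, and I'll record how many each class loses.

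Third, I'll test every overlapping six-base window against the list. Density is the number of matching windows divided by the number tested, so a 50-base region has a denominator of 45.

Fourth, I'll calculate flank density minus core density for each end of each exon. That distinguishes clustering at the ends from a high level throughout.

Fifth, I'll compare those differences between constitutive and cassette exons, bootstrapping by gene to get intervals.

The figure will show the 5′ flank, core and 3′ flank for both classes. The methods paragraph will give the list, the region widths and the denominator. One scan with the human hexamers will do, so I'll start extracting the exons.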